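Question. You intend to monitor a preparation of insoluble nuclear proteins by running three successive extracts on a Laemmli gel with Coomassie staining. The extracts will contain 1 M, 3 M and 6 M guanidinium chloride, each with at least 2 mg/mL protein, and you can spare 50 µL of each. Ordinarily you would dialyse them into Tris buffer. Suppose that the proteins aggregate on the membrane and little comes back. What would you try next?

Model answer. The substance being removed to protect the analysis is also what keeps the sample dissolved. Before seeking another way to remove it, one should ask how much harm it really does. An interferent that precipitates at the origin may let the analyte pass, and can itself be washed away later.

Guanidinium does precipitate dodecyl sulfate, but enough detergent-coated protein probably enters the gel early. Insisting on removal could consume more material, or leave a good preparation looking empty.

I would load undialysed aliquots, because about 3 M guanidinium is compatible with resolved lanes. They should match, so that neighbours run alike. To 50 µL of the 1 M extract, add 20 µL of 8 M stock. Leave the 3 M extract alone, and add 50 µL of water to the 6 M one. Account for these dilutions when comparing lanes.

Boil four parts of each with one part 5× Laemmli buffer and load without delay. Apply 80 V until solid has collected in the wells and the dye has moved into the stacking gel. Switch off, flush the wells, replace the buffer in the gel compartment, and finish as normal.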